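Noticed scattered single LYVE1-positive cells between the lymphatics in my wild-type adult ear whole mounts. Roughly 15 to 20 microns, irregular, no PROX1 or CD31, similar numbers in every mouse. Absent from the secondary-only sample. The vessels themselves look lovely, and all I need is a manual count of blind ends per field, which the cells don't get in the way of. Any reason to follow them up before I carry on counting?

No, carry on counting. Those are almost certainly LYVE1-positive tissue macrophages, which are normal residents of adult ear dermis. Their size, irregular shape and consistent numbers all fit, and the lack of PROX1 and CD31 argues against lymphatic endothelium. Your clean secondary-only sample also makes autofluorescence or secondary binding unlikely. They need no extra staining for a manual count.

A few habits will help keep the count itself consistent:

- Score a blind end only when it is continuous with a PROX1-positive or CD31-positive vessel, so a macrophage sitting against the wall never passes for a short sprout.
- Check doubtful tips in the z-stack. A vessel diving out of the imaged volume, or losing LYVE1 as it becomes a precollector, can look like an ending in a projection.
- Use the same field size and comparable ear regions, exclude vessels cut off by the image edge, and average the fields to give one value per mouse.

If the cells appear in a figure, a line in the legend calling them presumptive LYVE1-positive macrophages is enough.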